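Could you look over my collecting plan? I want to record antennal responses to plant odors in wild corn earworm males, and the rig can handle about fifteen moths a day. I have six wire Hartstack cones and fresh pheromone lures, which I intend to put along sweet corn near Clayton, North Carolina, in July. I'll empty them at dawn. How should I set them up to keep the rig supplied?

Bring cheesecloth as well as lures. Males use their eyes to find a trap even at night, and at North Carolina corn edges a cone wrapped in white catches more than bare wire. The gain can be about 1.4-fold, 1.8-fold or fivefold. Nobody has pinned down why it varies, so book rig time around the low end.

Cover both cone and collector, since covering just the collector brings no clear benefit. Make two traps white and two yellow, which can do as well or better, and leave two bare. The cloth should be dyed, fixed and washed without detergent.

Arrange them in two blocks, each with one trap of each kind, 20 m apart. For six nights, rotate positions nightly and swap lures among traps. Count the males before taking any for recordings, and work out each kind's share of that night's catch.

If a wrap consistently beats bare wire, put it on all six cones. If neither does, collect with bare ones.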